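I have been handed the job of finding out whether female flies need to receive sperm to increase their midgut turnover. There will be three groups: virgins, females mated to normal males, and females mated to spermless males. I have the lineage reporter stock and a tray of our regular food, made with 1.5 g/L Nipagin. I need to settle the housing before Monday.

I notice that two groups will produce no larvae. Their undisturbed food could grow microbial slime and stimulate turnover, hiding the normal mating response or mimicking a response to spermless males.

I will pilot both groups and look for film every day. If it forms, all three get 3 g/L Nipagin, identical solvent and new food at least every other day. The dose is a rule of thumb, so I must confirm clean surfaces, normal survival and normal laying. I will interpret similarities between groups only once virgin turnover is low.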